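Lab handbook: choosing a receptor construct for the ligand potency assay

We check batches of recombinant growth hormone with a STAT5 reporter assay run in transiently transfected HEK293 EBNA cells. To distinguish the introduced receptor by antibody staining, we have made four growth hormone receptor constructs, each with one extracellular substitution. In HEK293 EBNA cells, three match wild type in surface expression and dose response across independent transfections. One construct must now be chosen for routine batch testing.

Choose among the three passing constructs using the data already collected. Confirmation in other cells is needed when a production line stands in for a tissue, because it may hide a defect that would appear there. This receptor will do its job in HEK293 EBNA cells, which is where it was tested.

1. Correct the readings for transfection efficiency and calculate (variant − empty vector)/(wild type − empty vector) at a stimulating dose. This removes background and puts the runs on one scale.
2. Select the construct with clear staining and the most reproducible curve, because variation between runs limits how well batches can be compared.
3. Fix the DNA amount below saturation, so that excess receptor does not compress the response.
4. Put unstimulated wells and a dilution series of reference hormone on every plate. These reveal drift and provide the standard for relative potency.
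5. Record the construct as suitable for this assay, with its medium and passage range, so that later users keep the same conditions. Then begin batch testing.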